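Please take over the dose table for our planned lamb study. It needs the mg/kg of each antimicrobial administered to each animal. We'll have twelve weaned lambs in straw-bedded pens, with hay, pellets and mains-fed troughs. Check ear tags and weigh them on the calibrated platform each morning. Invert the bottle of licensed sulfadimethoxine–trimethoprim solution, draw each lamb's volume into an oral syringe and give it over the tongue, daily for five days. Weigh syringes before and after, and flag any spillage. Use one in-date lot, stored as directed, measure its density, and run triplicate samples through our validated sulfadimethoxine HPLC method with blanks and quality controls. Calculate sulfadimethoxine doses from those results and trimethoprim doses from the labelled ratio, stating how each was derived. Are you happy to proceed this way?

The number we need is the mass of each drug given per kilogram of lamb, so let's start in the bottle. Calculating trimethoprim from sulfadimethoxine assumes that the two stay in proportion. In a suspension, one could settle while the other stayed dissolved, and the assay would then be a poor guide to its partner. Here we have a licensed solution from one in-date lot, stored as directed and inverted before use, so separation or selective degradation is unlikely. The true ratio may differ slightly from the label within manufacturing tolerance, but the table will say that trimethoprim was calculated this way.

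Next the liquid enters the syringe, where some stays in the tip. Weighing before and after excludes that residue and also takes care of air bubbles. We divide the expelled mass by the measured density, multiply by concentration and divide by that morning's body weight. A lamb could dribble some out, which the balance cannot see, but the spillage flag identifies those doses as possible overestimates. Ear tag checks tie each dose to the right animal, and since nothing is delivered through feed or water, intake from the troughs does not enter the calculation.

Once swallowed, the drugs can part company. Weaned lambs have a working rumen, where trimethoprim can be retained and degraded, and the liver rapidly clears much of what is absorbed. Sulfadimethoxine persists longer, so the ratio in blood may look very different from the ratio in the bottle. That would matter if we were claiming systemic exposure or efficacy. However, these losses all happen after administration, so they cannot change the quantity in our table.

I am happy to go ahead as planned. The remaining risks are a small departure from the labelled ratio and occasional spillage, and the plan already makes both apparent to the reader. I am confident that the risk of materially misreporting the administered doses is low.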